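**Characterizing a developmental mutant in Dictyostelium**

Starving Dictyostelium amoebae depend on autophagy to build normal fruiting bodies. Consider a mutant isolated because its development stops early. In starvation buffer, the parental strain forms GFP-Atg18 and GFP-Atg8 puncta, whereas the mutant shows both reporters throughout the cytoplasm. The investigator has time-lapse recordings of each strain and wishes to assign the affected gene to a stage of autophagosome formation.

Soluble protein and protein distributed among many minute membranes can produce the same image. A mutant that recruits Atg18 but cannot enlarge its phagophores may thus resemble one that never recruits it. Assigning the stage requires two biochemical measurements on cells starved exactly as they were for the recordings.

The first is membrane association. Prepare a cold, detergent-free homogenate, clear it, and sediment the membranes, for example at 137,000 × g for 20 minutes. Immunoblot total, soluble and pellet samples for Atg18 and another early protein, with markers to confirm separation. Normalize pellet signals to a membrane marker and divide mutant values by parental values. The second is Atg8 lipidation, assessed on a urea gel beside an atg5 null extract.

Depletion from the pellet at constant total abundance supports a recruitment or retention defect. Retention or enrichment with reduced lipidation suggests a later block, at or before lipidation. Preservation of both suggests faulty assembly. Because crude pellets contain assorted membranes and sometimes aggregates, stalled phagophores remain an inference until tested by flotation and immunoelectron microscopy.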